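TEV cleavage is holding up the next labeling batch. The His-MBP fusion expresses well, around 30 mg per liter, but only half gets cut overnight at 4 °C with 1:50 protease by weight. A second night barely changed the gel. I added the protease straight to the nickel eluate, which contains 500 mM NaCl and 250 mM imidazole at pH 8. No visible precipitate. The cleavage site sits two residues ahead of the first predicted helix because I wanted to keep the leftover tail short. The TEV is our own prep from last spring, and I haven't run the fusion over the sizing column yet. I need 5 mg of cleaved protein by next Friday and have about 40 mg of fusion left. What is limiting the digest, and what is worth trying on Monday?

My best bet is that half the fusion is in soluble aggregates that hide the site. MBP often keeps these in solution, and they would explain the plateau. Next is the nearby helix restricting access, followed by tired TEV, further slowed by salt and imidazole.

On Monday, desalt into 50 mM Tris, pH 8, 150 mM NaCl, 0.5 mM EDTA and 1 mM DTT. Run 1 mg over the sizing column, and set up small room-temperature digests at 1:10 with old and fresh TEV. Check them at four hours and overnight.

- If much of the fusion elutes in the void and resists cutting, digest only the well-behaved peak. Express more at 18 °C.
- If it is unaggregated but resists fresh TEV, suspect the helix. Try 1:5 for this batch, and add three to five flexible residues after the site for the next.
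- If only fresh TEV works, replace your prep. If both work, the conditions were limiting, so scale up on Tuesday.

Remove EDTA and DTT before reverse nickel purification, then finish with size exclusion to confirm the released protein is unaggregated.

Start a backup culture on Monday too, because MBP accounts for about 43 kDa of the fusion. For a 20 kDa target, cutting half of your 40 mg releases only about 6 mg before purification losses.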